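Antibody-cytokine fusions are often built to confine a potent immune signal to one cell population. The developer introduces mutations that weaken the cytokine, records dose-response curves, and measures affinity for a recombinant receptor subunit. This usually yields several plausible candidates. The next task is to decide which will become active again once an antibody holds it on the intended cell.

A cytokine can lose most of its potency, and most of its affinity for one receptor chain, while binding cells almost normally. In IL-12, p40 appears to provide attachment, leaving p35 to recruit the second chain. A p35 mutant may thus remain anchored by itself, and selecting on potency or subunit affinity risks a fusion that gains nothing from its antibody.

Select instead for loss of binding to cells that display the complete receptor. Stain them with tagged mutants and wild type, lacking the targeting antibody, over roughly 10 pM to 1 µM. Correct the flow cytometry signal using receptor-negative cells, and repeat on activated T cells. Good candidates bind very poorly but still signal when concentrated.

Then divide the EC50 of an irrelevant-antibody fusion by that of the matched targeted fusion. Expect about one where cell binding persists. True rescue gives a larger ratio that disappears without antigen and falls with antigen blockade. Support for this rule is narrow, and milder mutations or other cytokines may differ, so always measure the ratio.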